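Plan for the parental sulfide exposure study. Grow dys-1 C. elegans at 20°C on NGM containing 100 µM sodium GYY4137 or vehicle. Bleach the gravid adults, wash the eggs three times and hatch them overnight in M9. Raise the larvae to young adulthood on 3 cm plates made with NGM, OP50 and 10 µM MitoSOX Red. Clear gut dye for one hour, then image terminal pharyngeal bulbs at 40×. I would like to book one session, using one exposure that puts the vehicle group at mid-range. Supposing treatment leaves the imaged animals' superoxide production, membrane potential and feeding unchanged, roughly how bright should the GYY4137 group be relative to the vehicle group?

MitoSOX brightness depends on how much dye reaches the tissue, how much accumulates in mitochondria and how quickly it is oxidised. Unchanged feeding, membrane potential and superoxide production hold the main determinants of all three steps constant. A difference between groups would therefore need another route.

The most direct candidate is chemistry between the probe and GYY4137 or its released sulfide, which requires them to meet. Here the donor is present only on the parental plates. Bleaching destroys the adults and their bacteria, three washes dilute soluble residue, and overnight hatching allows any sulfide in the eggs to escape or be metabolised. The larvae then grow enormously in volume on donor-free plates. Meaningful carryover is implausible, as is altered dye processing by previously treated OP50.

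An inherited change in mitochondrial content, antioxidant capacity or developmental rate could also shift the signal. None is strictly excluded, but nothing stated predicts one or gives it a direction. Hatching without food synchronises both groups, and imaging the same structure at young adulthood limits differences in stage and geometry. Any effect of dys-1 on dye permeability, or of prolonged MitoSOX exposure on mitochondria, is shared.

Fluorescence from the neighbouring intestine could contaminate the bulb measurement, but equal feeding and the same one-hour clearance should make that contribution similar. Finally, a vehicle signal at mid-range leaves roughly twofold headroom, which is reasonable for a second group expected to have the same brightness distribution.

The GYY4137 group should be about as bright as the vehicle group, a ratio near 1.0 with ordinary scatter between animals. Under the stated assumptions, this is a fairly confident forecast. Book the single session and image both groups at the planned exposure.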